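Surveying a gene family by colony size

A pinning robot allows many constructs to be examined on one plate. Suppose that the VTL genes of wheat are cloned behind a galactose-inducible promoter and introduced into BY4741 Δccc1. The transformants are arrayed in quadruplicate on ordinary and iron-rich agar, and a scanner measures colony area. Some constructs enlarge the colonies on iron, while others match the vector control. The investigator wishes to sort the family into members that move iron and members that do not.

Each colony area arises from a plant protein acting within a particular yeast. Without Ccc1, cells store iron poorly in the vacuole, and a protein that clears it from the cytosol can relieve the toxicity. Whether that relief becomes visible depends partly on the host: a VTL may improve growth in the W303 derivative DY150 and have no apparent effect in BY4741. Replicate pins merely reproduce such a false negative.

The array should therefore be built in DY150 Δccc1. Where BY4741 data already exist, every negative construct must be transferred to DY150 Δccc1 before classification. Each plate needs vector-only wild type, vector-only mutant and mutant expressing Arabidopsis VIT1, all of that background, preferably with a known complementing VTL. Adjust the iron until the controls separate, confirm growth without the supplement, and score gains over the vector-only mutant.

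The strain difference is unexplained and thinly documented, and comparing the two arrays will show which constructs it affects. Members negative in both need lower iron and checks of protein abundance and location. They may still transport iron in wheat.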